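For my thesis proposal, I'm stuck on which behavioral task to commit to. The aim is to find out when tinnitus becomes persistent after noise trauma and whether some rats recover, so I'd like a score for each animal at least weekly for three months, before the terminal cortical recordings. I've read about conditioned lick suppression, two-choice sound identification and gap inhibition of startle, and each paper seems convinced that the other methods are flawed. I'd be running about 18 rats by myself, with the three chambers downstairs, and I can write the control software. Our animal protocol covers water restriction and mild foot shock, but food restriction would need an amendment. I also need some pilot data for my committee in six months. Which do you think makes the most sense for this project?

I'd commit to lick suppression, keeping mild, intermittent shock throughout testing. It trains faster than two-choice, fits your protocol and gives repeated individual scores. Removing shock weakens suppression until even shams look positive, whereas limited shock can hold them steady without erasing tinnitus-like licking.

Reward licking during sound with water. Shock at most half of silent licks, capped at ten per session, using the lowest current that breaks spout contact. Keep this unchanged after exposure, and score silent licking against four stable baseline sessions.

The main risk is relearning resembling recovery, and stability beyond about seven weeks is uncertain. Keep six of the 18 as shams, and check that salicylate still raises silent licking in recovered rats, after protocol approval and well before recording. Check ABRs too. Exposing one ear helps separate tinnitus from hearing loss, though incidence may differ from bilateral exposure.

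Six runs of 40 minutes will take about five hours daily with changeovers, so start with six pilot rats, including shams, which should give your committee baselines and several weeks of follow-up.

Two-choice identification is my fallback if shams won't stay stable. It separates a changed percept from low motivation, but takes two to three months to train. Train one side for narrowband noises at several frequencies and the other for silence and amplitude-modulated noise. Require about 85% correct, and taper rewards to roughly 70% of correct trials. After exposure, make silent trials sparse, unreinforced probes, which tinnitus should shift toward the narrowband side.

Gap startle needs no training and is useful for group screening, but hearing loss and reduced startle make it too unreliable for declaring that an individual has recovered.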